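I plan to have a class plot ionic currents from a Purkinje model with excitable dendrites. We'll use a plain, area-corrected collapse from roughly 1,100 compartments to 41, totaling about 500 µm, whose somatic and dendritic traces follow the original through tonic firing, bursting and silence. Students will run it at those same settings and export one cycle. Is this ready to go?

Best answer: With any collapsed excitable tree, I ask how much distance survives between the spike generators. Cut a Purkinje model down to a short stub and tonic firing disappears, probably because the soma sets off dendritic calcium spikes straight away. Such models need a long, thin, active coupler to put the distance back.

Yours keeps about 500 µm across 41 compartments, a scale at which plain collapse can retain the cycle, and your matching traces confirm that it does at your axial resistivity. Since the students will use the same settings, there is nothing for a coupler to repair. Hand out the model as it is.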